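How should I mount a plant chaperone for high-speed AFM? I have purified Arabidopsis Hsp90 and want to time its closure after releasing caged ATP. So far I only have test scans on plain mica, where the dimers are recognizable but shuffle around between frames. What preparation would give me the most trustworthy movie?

The usual fix is polylysine, but a grip that stops wandering may also slow the closure you are timing. Use the weakest attachment that permits imaging. Try soaking uncoated mica for 30 minutes in 1 M KCl and 10 mM Tris-HCl, pH 8.0, then rinse into your working buffer and adsorb the protein. Let the dimers shuffle, and recover detail by aligning and averaging about ten at each time after uncaging. This advice rests on limited evidence from the channel P2X4, so compare both surfaces with identical buffer and ATP delivery.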